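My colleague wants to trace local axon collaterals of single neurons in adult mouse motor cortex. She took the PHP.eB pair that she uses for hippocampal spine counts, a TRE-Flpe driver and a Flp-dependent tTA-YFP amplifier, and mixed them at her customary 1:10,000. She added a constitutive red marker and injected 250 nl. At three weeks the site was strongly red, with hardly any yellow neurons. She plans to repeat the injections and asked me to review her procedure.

Raise the driver to about 1:300 by genome count, the starting ratio for cortex, and bracket it with 1:100 and 1:1,000 in replicate animals. Hold the amplifier at roughly 60% of each mixture, because switching falls off nonlinearly when cells receive fewer genomes. The strong red signal shows that delivery worked, so repeating the same injection is unlikely to help. Labelling also requires enough leaky Flpe to trigger feedback, and the driver dose needed differs between cell types. Keep whichever ratio leaves neurons separable just outside the injection centre.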